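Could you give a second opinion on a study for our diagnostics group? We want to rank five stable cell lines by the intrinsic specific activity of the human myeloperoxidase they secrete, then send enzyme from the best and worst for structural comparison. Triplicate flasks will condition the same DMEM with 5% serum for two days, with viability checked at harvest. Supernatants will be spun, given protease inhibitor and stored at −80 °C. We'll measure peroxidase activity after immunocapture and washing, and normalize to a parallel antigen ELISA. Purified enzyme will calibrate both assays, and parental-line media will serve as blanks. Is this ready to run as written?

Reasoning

Capture and washing should remove most soluble inhibitors and unrelated peroxidases, parental blanks cover background, and the ELISA corrects for secretion level. Proteolysis and cell death are reasonably handled too. What remains is that the ELISA can count inactive protein. Differences in heme loading arguably belong to the product you want to compare, but damage acquired after secretion does not.

Could two days in medium cause much damage? Myeloperoxidase can be irreversibly inactivated by peroxide, which both cells and DMEM generate. Suppose the enzyme is around 150 ng/mL, or about 1 nM. Even 0.1 µM peroxide per hour would supply roughly 5,000 molecules per enzyme over the collection. Cells and any pyruvate will compete for it, but probably clear it over minutes, and nanomolar myeloperoxidase consumes it on a similar timescale. So I can't assume that the enzyme sits idle in the flask.

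Serum and methionine should absorb much of the hypochlorous acid released, though they offer less protection against reactions within the active site. Washing and protease inhibitor cannot undo those. Nor does identical medium equalize the exposure, since lines can differ in peroxide handling, and a low secretor spreads the burden over fewer molecules. Triplicates would reproduce that bias, and fresh calibrator would miss it. Your worst enzyme might simply be the most oxidized.

I consider this a credible risk, though I can't say it will reorder the lines. Before committing to structural work, I would add one comparison, collecting from each line for about four to six hours in fresh medium with catalase, which your capture wash will remove. If activity per antigen matches the two-day values, proceed as written. If it rises unevenly, use the short, protected collections for both ranking and structural material.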